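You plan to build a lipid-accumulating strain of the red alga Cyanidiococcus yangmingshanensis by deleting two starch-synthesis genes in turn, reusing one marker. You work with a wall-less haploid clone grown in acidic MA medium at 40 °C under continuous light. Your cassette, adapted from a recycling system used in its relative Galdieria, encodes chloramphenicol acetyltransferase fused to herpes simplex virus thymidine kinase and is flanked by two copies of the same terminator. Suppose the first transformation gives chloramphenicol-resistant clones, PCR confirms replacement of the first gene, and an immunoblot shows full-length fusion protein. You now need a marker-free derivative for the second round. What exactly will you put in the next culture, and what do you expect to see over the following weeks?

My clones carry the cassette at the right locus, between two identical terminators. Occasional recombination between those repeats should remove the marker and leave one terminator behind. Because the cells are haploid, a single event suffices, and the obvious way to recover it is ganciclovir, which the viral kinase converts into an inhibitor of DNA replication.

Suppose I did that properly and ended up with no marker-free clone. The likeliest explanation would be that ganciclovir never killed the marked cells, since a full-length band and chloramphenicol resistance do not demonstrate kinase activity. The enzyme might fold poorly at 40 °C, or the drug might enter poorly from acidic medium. Does success in Galdieria remove that worry? It shows that the system can tolerate heat and acid, but a shared habitat does not imply shared nucleoside transport or metabolism. I need nearly complete killing to recover a rare excision, so the analogy is too weak to rely on.

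Deduction stops at that doubt. Going by the limited experimental evidence on counterselection in these algae, Cyanidiococcus carrying the fusion generally keeps growing in ganciclovir, and the cause is unsettled. What does work is floxuridine, or 5-fluoro-2′-deoxyuridine, which the kinase turns into a thymidylate synthase inhibitor. Neither that difference nor the useful dose could be predicted from my PCR and blot, although a short culture of marked and unmarked cells with the drug would expose any lack of selective killing.

I will wash out the chloramphenicol and transfer a verified clone into MA with 10 µg/mL floxuridine at 40 °C under continuous light. I expect widespread death during the first week, a quiet interval, and then recombinants growing out at roughly three weeks. The parent will receive the same dose as a survival control, and I will genotype single clones to confirm cassette loss with the deletion retained. I am reasonably confident, though regrowth could take somewhat longer.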